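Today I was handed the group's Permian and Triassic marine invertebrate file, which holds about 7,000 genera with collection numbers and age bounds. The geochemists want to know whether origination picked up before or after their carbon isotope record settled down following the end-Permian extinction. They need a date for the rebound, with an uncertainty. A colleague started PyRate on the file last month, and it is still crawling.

The rebound date depends on origination times, and those depend on preservation. A lower estimated preservation rate pushes origins further back from first fossils, which could reverse the order of events.

I need Gibbs sampling for this many genera. By habit I would add -mG for Gamma-distributed preservation among lineages, but together they can converge falsely on big datasets. I could get a beautifully steady trace while the next replicate settles on quite different rates. Nobody has established the frequency, size or direction of that error, so I could not adjust the date afterwards. I will leave -mG off.

First I will widen the file into the Carboniferous and Jurassic to limit edge effects, then generate ten replicates with one random age per collection. I will let -PPmodeltest choose the preservation model, putting any shifts at stage boundaries. I can still use -pP 1.5 0 to estimate the prior's rate, since that gamma prior is unrelated to -mG.

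Each replicate gets 10 million iterations, less 10% burn-in, and more until all effective sample sizes top 200.

Next comes the check I must not skip: I will lay the ten sets of preservation rates over one another, stage by stage. Wide gaps would mean suspected nonconvergence, which pooling would dress up as dating error. Separate chains on identical ages would tell me which I had.

I will also put a small subset through both Gibbs and Metropolis-Hastings. Without -mG, their rates and times should sit almost exactly on the one-to-one line.

Gibbs blurs diversification rates, and timing is the whole question. I will therefore pass each replicate's mean times from -ginput to LiteRate, start at 200 million iterations, check convergence, and pool after burn-in. Only then will I date the rebound.

My report must say that I ignored preservation differences among lineages. Matching samplers cannot show that this is harmless, so I will try -mG under Metropolis-Hastings on a few small clades.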